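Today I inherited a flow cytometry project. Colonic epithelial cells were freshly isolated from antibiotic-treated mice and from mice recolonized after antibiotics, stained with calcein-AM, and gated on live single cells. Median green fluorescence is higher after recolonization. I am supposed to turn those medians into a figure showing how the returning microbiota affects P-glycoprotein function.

I should repeat this with rhodamine 123 before claiming any direction of change. Colonization can induce the carboxylesterases that make calcein-AM fluorescent along with the pump, so cells may brighten despite greater efflux. Dissociation removes the lumen but leaves those enzymes. Rhodamine needs no activation, so I will load it, wash, and compare the fraction lost over time, with and without tariquidar, for each mouse. Esterase induction is only a possibility here, which lysate hydrolysis rates can test. Meanwhile, my legend will say that these medians cannot distinguish cleavage from export.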